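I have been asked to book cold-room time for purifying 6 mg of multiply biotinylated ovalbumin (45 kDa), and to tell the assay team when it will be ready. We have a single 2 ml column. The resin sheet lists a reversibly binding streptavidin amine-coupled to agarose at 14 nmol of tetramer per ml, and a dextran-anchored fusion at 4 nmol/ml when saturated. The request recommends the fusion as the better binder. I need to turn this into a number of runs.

My schedule depends on capacity per millilitre, so I must multiply ligand density by targets bound per ligand. Orientation may raise binding from about 1 to 1.5 targets per tetramer, but that cannot offset having so few tetramers. Agarose gives 14 × 1 × 45 ÷ 1,000 = 0.63 mg/ml, while the fusion gives 4 × 1.5 × 45 ÷ 1,000 = 0.27. At 80% loading, I need six runs on agarose or fourteen on dextran. I will choose agarose and, since those binding ratios are provisional, overload one bed and measure recovery before promising a date.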